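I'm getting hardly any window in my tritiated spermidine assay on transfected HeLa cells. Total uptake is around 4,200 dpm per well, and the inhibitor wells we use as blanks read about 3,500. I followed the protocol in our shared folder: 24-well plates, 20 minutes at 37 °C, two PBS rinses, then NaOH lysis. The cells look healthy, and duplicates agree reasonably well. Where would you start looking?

I'd start with the blank, because spermidine sticks to cells and plastic, and two PBS rinses may leave plenty behind. On one plate, compare cell-free, 4 °C, inhibitor and 1 mM unlabeled spermidine wells.

1. High cell-free or 4 °C counts indicate binding. Wash three or four times with ice-cold PBS containing 1 mM spermidine.
2. If unlabeled spermidine lowers counts well below your inhibitor, inhibition is incomplete. Benzyl viologen, for example, can miss uptake driven by overexpressed ATP13A4. Use competition as your blank, checking viability, or pilot the spermidine analog MGBG (10 µM, 30-minute pretreatment).
3. If the window stays small after better washing, uptake is weak. Check expression against empty-vector cells, and label in serum-free buffer with about 1 µM spermidine for 10 to 60 minutes, normalizing to protein.

Should transfection efficiency prove low, move to a stable line, since endogenous HeLa uptake can mask your transporter.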